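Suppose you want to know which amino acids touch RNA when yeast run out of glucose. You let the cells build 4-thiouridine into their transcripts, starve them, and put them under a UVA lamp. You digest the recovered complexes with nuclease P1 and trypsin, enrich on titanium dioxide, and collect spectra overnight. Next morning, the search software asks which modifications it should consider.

Most people enter the monophosphate minus H₂S, +306.0253 daltons, because P1 leaves one phosphate per nucleotide. That can silently lose your biggest group of crosslinks, in which a single nucleotide carries two. So enter +385.9916 as well, however short your list. Dinucleotide entries won't catch it.

Could that second phosphate belong to the protein? Treat a parallel sample with lambda phosphatase. If ordinary phosphopeptides collapse while this adduct stays on top, that points to the nucleotide. The evidence for its dominance is limited, so tally your own adducts.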